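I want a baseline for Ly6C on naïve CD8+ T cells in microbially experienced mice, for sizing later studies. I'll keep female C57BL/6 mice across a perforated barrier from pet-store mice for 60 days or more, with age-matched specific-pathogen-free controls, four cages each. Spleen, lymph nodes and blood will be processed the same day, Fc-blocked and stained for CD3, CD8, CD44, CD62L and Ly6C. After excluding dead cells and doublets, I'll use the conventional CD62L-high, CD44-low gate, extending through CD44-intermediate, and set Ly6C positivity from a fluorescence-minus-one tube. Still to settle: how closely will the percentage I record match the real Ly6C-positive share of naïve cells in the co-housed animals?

Co-housing expands memory CD8 cells, many of them Ly6C-positive, so including CD44-intermediate events could inflate my figure. That would require substantial numbers inside the gate, but central and virtual memory cells are characteristically CD44-high, and effectors are mostly CD62L-low. As a rough illustration, even 5% contamination by uniformly positive cells would move a true 30% only to 33.5%. Genuine Ly6C-positive naïve cells tend to sit at slightly higher CD44, so tightening the gate would lose cells I should count. The recorded percentage should match the real share closely, probably within a few points, and will serve as a baseline for sizing later studies.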